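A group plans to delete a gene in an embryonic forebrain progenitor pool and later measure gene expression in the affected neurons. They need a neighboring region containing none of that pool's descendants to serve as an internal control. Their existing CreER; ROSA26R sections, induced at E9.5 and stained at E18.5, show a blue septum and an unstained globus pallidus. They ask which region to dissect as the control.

Choosing the pallidus immediately could put mutant neurons in the control sample.

Suppose a region holds N descendant neurons. A fraction r inherit a recombined reporter, and a fraction e of those express it detectably. The expected stained count is B = N × r × e. Thus B = 0 argues for absence only when r and e are both substantial.

Examine r first, since appropriate drivers make ROSA26R visible in most adult forebrain neurons. Confirm that Cre acts before pallidal neurons arise, delete any neomycin cassette, and compare neighboring induction days.

Next, hold N and, approximately, r fixed while changing the reporter. Make separate ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ crosses with equal dosing, age and section planes. Compare neurons only, because Tau omits progenitors. Signal exclusive to Tau suggests low e for ROSA26R and disqualifies the region.

Evidence on e conflicts across labs. Unexplained gaps appear in Fgf8-CreER and Fgf17-CreER lineages even at E18.5, but these qualitative observations supply no numerical value. Run the comparison in this lineage, then provisionally choose a region that stays blank throughout.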